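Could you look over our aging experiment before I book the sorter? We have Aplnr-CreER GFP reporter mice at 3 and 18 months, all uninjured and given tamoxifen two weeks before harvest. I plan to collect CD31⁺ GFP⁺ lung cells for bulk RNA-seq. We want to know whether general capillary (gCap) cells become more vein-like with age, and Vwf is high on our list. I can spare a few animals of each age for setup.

Your planned sort cannot distinguish vein-like gCap cells from a larger share of real venous cells, so spend the spare animals on that distinction. Expect mostly gCap labeling, with approximately 4% of marked cells in tissue belonging to veins and arteries, up to the large ones. Sections may underrepresent the tiniest vessels, and that number is no measurement of sort purity. Even strong Gpihbp1 will not help, as the marked venules have it too.

Here is what I would do at both ages.

1. Draw a starting gate around live singlets lacking CD45, EpCAM and Ter119 and carrying CD31 and GFP. Regard it as gCap-enriched.
2. Add anti-CD157 to exclude venous cells, including venules. Don't substitute P-selectin or ACKR1, which pick out a largely GFP-negative subset.
3. Add anti-CD117 and take the Kit-high cells to cut down arterioles and any venules left over. Both additions are provisional, and Kit staining alone does not establish identity.
4. Run fluorescence-minus-one tubes to position the gates. Then collect some starting cells, some CD157⁻ Kit-high cells and everything you would otherwise discard.
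5. Compare those fractions by qPCR for Slc6a2, Bst1, Amigo2, Gja5, Aplnr and Kit. You want to preserve gCap signal while losing arterial and venous signal, especially from genes outside the staining panel. Stop tightening when there is no further loss or the yield threatens your libraries.

Take particular care with the older group. At 18 months, gCap cells themselves can raise Slc6a2 and Vwf, so neither transcript alone demonstrates contamination. Read several other venous markers together, and locate both transcripts in age-matched sections. A small single-cell run would also let you count the remaining venous cells.

If the stains give poor separation, switch the main experiment to single-cell sequencing and compare gCap cells across ages computationally. The original gate would support conclusions only about the enriched Aplnr lineage.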